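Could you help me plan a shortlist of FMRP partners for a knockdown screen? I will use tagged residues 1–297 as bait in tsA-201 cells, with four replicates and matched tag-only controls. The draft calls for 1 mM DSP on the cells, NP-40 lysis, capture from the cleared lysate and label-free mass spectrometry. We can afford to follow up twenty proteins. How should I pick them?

Change the DSP dose before you collect anything. In these cells, 1 mM sends most of that fragment into the pellet, so your ranking would describe only the minority left in solution. About 10 µM keeps it largely soluble and supports recovery of known partners.

Treat washed cells with 10 µM DSP in PBS for 30 minutes at room temperature. Quench with 20 mM Tris, pH 7.5, for 15 minutes, then lyse on ice, spin and capture from the supernatant. Handle the tag-only controls identically.

For each protein, estimate enrichment over the tag-only control across the four replicates, and correct the tests for multiple comparisons. Among those that pass, favor large, consistent enrichments supported by several peptides. Describe these as proteins that co-purify with the fragment. Whether 10 µM traps any more partners than omitting DSP is unsettled, so a missing protein could still be a transient binder.

Grow all eight cultures for treatment at 10 µM, and take the twenty best-supported enrichments from those samples into your screen.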